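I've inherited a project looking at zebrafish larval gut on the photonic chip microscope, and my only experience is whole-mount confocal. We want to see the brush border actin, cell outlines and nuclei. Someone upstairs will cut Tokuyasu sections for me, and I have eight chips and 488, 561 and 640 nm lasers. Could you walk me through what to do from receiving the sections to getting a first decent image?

Have the sections placed directly on your chips, and start with just two, one for actin and one for cell outlines. Unlike confocal, the chip excites only the bottom 100 to 200 nm, so flat contact matters most.

1. Before cutting day, clean the chips in 1% Hellmanex, rinse with water and isopropanol, and dry. Plasma treat if available, coat with 0.01% poly-L-lysine, rinse and dry. Avoid touching the input facet.
2. Ask for transverse sections about 400 nm thick from formaldehyde-fixed larvae, with no methanol, which ruins phalloidin staining. Have them picked up in methylcellulose and sucrose and placed over the waveguides, adjacent sections on separate chips, with spares on coverslips. Store them cold under the pickup drop.
3. Fit a thin PDMS frame and wash with PBS three times for 10 minutes at 37 °C to remove gelatin and pickup solution. Keep the sections wet from here on.
4. Stain one chip with phalloidin-ATTO 565 at about 1:100 and the other with CellMask Deep Red at 1:2000, each for 15 minutes. Together they can leave bright spots on the chip that mimic actin. Rinse, then give both Sytox Green at 0.5 to 1 µM for 10 minutes, so you can match the sections by their nuclei. Spin the dyes first to remove aggregates, and skip detergent, which strips membranes.
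5. Wash three times for five minutes, mount in PBS under a #1.5 coverslip and seal, keeping sealant off the facet.
6. Find the gut at low magnification, then couple at low power, adjusting for maximum fluorescence. Follow local laser training, as the facet scatters light.
7. Switch to a 60× water objective and image 561 (actin) or 640 (outlines), then 488 nm, reoptimising coupling each time. CellMask also binds the chip, so before recording it, illuminate through the waveguide until the background beside the tissue levels off. Stripes are normal, so scan the input spot along the facet and average 200 to 300 frames at 30 to 100 ms.

You should see a bright actin rim around the lumen, with nuclei nearer the cell bases. If you don't, check a stained spare on your confocal. Good signal there points to coupling or section contact on the chip. If the larvae express GFP or mCherry, plan the dyes around that channel first.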